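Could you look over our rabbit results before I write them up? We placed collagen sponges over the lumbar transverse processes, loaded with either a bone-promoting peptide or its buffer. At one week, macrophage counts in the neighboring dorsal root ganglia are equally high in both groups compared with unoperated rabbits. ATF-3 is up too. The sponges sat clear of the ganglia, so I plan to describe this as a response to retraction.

Hold that conclusion, because both groups received collagen. A sponge holding only buffer can draw macrophages into ganglia and nerves it probably never touches. ATF-3 cannot settle the cause, since surgery alone can raise it just as much while recruiting fewer macrophages.

Add rabbits with identical exposure and retraction but nothing implanted. At day 7, subtract their macrophage density from that of the buffer-sponge group, in both ganglion and nerve. The evidence is limited and comes from rats, so this also checks your species. Meanwhile, call the soaked sponge a likely contributor that you cannot separate from surgery.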